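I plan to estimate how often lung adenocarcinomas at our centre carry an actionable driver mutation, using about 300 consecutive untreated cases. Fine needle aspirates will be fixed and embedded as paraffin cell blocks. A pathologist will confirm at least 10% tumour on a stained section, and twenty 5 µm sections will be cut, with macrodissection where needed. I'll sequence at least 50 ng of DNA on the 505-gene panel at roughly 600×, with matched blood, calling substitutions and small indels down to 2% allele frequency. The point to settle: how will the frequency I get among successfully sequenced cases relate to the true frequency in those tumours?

The frequency should closely match the true frequency of actionable substitutions and small indels in the successfully sequenced tumours. Any shortfall from missed calls should be small beside the sampling uncertainty.

A needle samples only a small part of a tumour, so could it miss a driver that a resection would reveal? That would require the driver to be confined to some regions. The main drivers in lung adenocarcinoma, including EGFR, KRAS and BRAF mutations, usually arise early and are carried by essentially all the cancer cells. These patients are also untreated, so patchy resistance mutations selected by therapy are not at issue. Where the needle lands should rarely change the classification.

Dilution by normal cells is covered by the tumour threshold. At 10% tumour, a heterozygous clonal mutation in a diploid region should have an allele frequency of about 5%. At 600×, that gives roughly 30 mutant reads, compared with 12 at the 2% cutoff. Fifty nanograms represents about 15,000 haploid genomes, enough to supply many independent mutant molecules even after substantial losses to fixation and library preparation. An occasional borderline sample with overestimated tumour content could be missed, but most will exceed the minimum, and macrodissection adds margin.

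False positives should contribute little. Matched blood removes inherited variants and helps exclude clonal haematopoiesis, and scattered fixation errors will seldom reproduce a specific actionable change above the cutoff.

With about 300 cases and a frequency of, say, 40%, the 95% confidence interval will be roughly ±6 percentage points. I'll report the observed proportion without a correction for using aspirates, along with the number successfully sequenced and the list of qualifying mutations. I'll label it as the frequency of actionable substitutions and small indels, since fusions such as ALK and ROS1 are a separate category outside these calls.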